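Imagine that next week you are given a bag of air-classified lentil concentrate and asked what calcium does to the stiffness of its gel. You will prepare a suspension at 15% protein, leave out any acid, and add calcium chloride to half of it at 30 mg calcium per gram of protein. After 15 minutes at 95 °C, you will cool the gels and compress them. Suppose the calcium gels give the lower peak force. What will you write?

That peak is produced by driving a plate far into the gel, so it reflects large deformation, where voids concentrate stress. In this lentil system, calcium lowers that hardness, yet G′, the modulus of a barely deformed gel, shows no clear change. Your force reading therefore cannot tell you that stiffness was lost.

Slice a gel and examine the face. Then take replicate gels from the same batch, with and without calcium, and measure G′ in the linear range at, say, 1 rad/s. Write "lower hardness" now, and let G′ settle stiffness.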